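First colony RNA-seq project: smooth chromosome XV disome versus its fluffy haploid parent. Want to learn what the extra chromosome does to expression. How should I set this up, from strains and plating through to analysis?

Compare the parent and disome, plus separate cis3 and flo11 deletions in the parent, with four biological replicates. The cis3 cell wall mutant estimates the effect of lost colony structure, provided it is smooth and keeps FLO11 expression in your background. Deleting FLO11 can alter many genes beyond that, so changes shared only with that strain suggest a response to reduced Flo11, if your disome represses it.

Streak from frozen stocks and match markers. Grow about ten colonies per plate on one batch of YPD for four days at 30 °C. Photograph, pool three to five per replicate, and snap freeze. Save cells to check XV copy number by qPCR, because disomes revert.

Extract with hot acid phenol, treat with DNase, and prepare stranded poly(A) libraries together, aiming for 10 million reads each.

In DESeq2, estimate size factors without chromosome XV. Expect its genes to roughly double, then look for exceptions and for changes elsewhere. Stress genes can shift either way in aneuploids, and many changes are shared, so another disome helps establish specificity.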